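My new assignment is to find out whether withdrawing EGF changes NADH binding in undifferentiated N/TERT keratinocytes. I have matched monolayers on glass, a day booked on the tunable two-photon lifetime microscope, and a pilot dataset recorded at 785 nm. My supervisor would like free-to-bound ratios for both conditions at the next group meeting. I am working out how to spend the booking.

What else shines blue in these cells? Even undifferentiated, they hold plenty of keratin, overlapping the mitochondria. At about 1.5 ns, it would join bound NADH in a perfectly tidy biexponential fit and drag my ratio down. The pilot sits just where that interference takes off, so copying its settings would be my biggest mistake.

The morning goes to an excitation series from 725 to 810 nm, covering NADH, keratin, both together, my monolayers and some fibroblasts. Lengthening toward 1.5 ns that the fibroblasts lack would suggest keratin. In the afternoon I will image both conditions below that onset, at one setting within 720–750 nm, through a 450–470 nm filter.

After fitting with the instrument response, I will present histograms of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). My supervisor gets a₁/a₂ labelled "apparent", since some keratin signal survives.

I must save lysates to see whether EGF withdrawal changes keratin levels. Keratin 5 siRNA with a non-targeting control comes next, though its possible metabolic effects make it only a qualitative check.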